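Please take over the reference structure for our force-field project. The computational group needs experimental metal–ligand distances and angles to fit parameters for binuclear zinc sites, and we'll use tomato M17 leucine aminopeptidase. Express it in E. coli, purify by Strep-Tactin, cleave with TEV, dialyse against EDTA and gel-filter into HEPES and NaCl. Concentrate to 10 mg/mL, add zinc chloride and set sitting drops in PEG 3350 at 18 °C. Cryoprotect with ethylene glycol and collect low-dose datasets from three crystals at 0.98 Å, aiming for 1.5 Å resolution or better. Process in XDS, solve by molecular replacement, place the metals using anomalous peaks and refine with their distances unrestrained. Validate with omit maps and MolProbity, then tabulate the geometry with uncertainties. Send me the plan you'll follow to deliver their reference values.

Whatever distances we deliver will become the definition of zinc in someone's force field, so we need to know what occupies each site. M17 aminopeptidases have two unequal metal sites, one tight and one readily exchanged, and they accept magnesium, manganese and other metals as well as zinc. The tomato enzyme works well with manganese, so we can't assume it emerges from E. coli carrying two zincs. EDTA may leave the tight site occupied, while added zinc may fill the other incompletely.

Would the planned data reveal this? At 0.98 Å, zinc gives a useful anomalous signal, but so do manganese, iron, cobalt and nickel. A peak therefore locates a metal without identifying it. A mixture with magnesium or empty sites could also refine plausibly, with B factors absorbing the discrepancy. We would then report averaged distances, perhaps wrong by roughly 0.1 Å, and three crystals could agree perfectly. Omit maps and MolProbity would not settle that.

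Other risks look smaller. Zinc isn't readily photoreduced, and low doses limit damage to its carboxylate ligands. Strep-Tactin avoids introducing nickel, and gel filtration removes EDTA before zinc goes in. Unrestrained distances at 1.5 Å should be informative with their uncertainties, and they avoid feeding library values back into the parameters.

We will follow your expression, purification, crystallisation and refinement plan with two precautions. First, we will measure metals by ICP-MS after stripping, and again after reloading and removing free zinc, repeating the treatment if foreign metal persists. Second, after each main dataset, we will collect just above and below the zinc edge, near 1.28 and 1.29 Å. Both peaks should largely vanish below the edge, and their strength above it should support near-full occupancy. We will tabulate distances, angles and uncertainties only for sites that pass. I'm quite sure the original data alone would leave metal identity uncertain, though the crystals may well prove fully zinc-loaded.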